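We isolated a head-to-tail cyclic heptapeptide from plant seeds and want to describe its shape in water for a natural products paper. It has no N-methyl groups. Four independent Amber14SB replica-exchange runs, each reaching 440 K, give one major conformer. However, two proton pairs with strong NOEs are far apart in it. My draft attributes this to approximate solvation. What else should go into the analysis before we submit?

Ensembles like yours arise as replicas warm up, cross barriers and cool down again. Any barrier that remains hard to cross at the top temperature can hold every run in the same basin. Small rings are vulnerable because two neighboring ψ angles may have to turn at once. Four matching answers therefore cannot single out solvation.

Follow the backbone dihedrals around the violated NOEs through each continuous replica, looking for passages in both directions. Most importantly, extend the ladder, to 500 K initially and higher if crossings stay scarce, with the solvent and force field untouched. If your conformer fades at 300 K, suspect a trap. Also run simulated tempering, and in another calculation swap in Amber96's ψ terms. Evidence for this mechanism is narrow, so let these checks decide your wording. A model error requires that the conformer prevail even with reversible transitions.

To propose a structure, merge equally sized samples from Amber96 and Amber14SB under each sampler. Protocols tend to share the true fold and differ in their mistakes. Check the biggest cluster against your NOEs.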